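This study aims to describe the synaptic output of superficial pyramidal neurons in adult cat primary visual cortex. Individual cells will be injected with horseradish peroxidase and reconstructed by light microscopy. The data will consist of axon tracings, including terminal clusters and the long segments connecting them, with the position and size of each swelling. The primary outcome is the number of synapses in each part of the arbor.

Swellings will be totaled by compartment and converted using S = N × p, where N is the count and p is the proportion forming synapses. We will set p to 1 within clusters and 0.55 on connecting segments. A uniform one-to-one conversion would nearly double the estimate for connecting segments, where many swellings contain mitochondria but lack vesicles.

The evidence for the lower factor is limited. We will therefore repeat the analysis at 0.4 and 0.7 and, if tissue permits, verify both factors in serial electron microscope sections.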